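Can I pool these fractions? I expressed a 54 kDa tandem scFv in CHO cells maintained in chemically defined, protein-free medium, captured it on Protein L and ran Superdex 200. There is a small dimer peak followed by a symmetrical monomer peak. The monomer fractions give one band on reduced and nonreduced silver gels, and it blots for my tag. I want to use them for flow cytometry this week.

Yes, pool the monomer and leave out the dimer shoulder. Extra cleanup matters when the feed contains bovine plasma or serum. Protein L can then carry over bovine IgG, albumin–product complexes and a roughly 50 kDa kappa species that hides under the monomer peak. In that case, you would remove IgG on Protein G, keep the flow-through and screen fractions for the other two. Your cells grew in protein-free medium, so those contaminants have no source. Measure the pool's concentration and go on to your staining.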